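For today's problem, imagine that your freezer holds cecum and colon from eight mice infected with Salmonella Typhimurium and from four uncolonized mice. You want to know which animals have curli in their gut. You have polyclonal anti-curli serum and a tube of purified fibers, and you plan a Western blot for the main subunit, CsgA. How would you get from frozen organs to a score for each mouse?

A CsgA band forms when subunits come free of a fiber and travel into the gel. Boiling in SDS won't free them, which is why we use formic acid. Treat your purified fibers once and you get monomer and dimer, with some signal remaining in the well. Treat infected colon once and the signal sits at the top of the well. Now think about what most of us do before transfer. We slice off the wells and throw them away. You could have a beautiful standard and still call a curli-containing colon negative.

So here is how to do it. Grind cecum and colon separately under liquid nitrogen. Take 50 mg of powder and boil it for 10 minutes in 500 µL of 1× SDS sample buffer. Spin for 5 minutes at 25,000 × g, keep the pellet, and wash it twice with water.

Underline this next part. In the fume hood, add 500 µL of 90% formic acid. Freeze for an hour at −80°C, then lyophilize for 24 hours in equipment that tolerates acid. You go through that whole cycle three times. After three, monomer and dimer appear from both colon and cecum, though not from every mouse.

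Take up the residue in 50 µL of 1× sample buffer, spin for 2 minutes at 25,000 × g, and load 20 µL of the supernatant without boiling it. Alongside, run acid-treated purified curli to mark the band positions, and your uncolonized tissue, processed identically. Leave the wells and stacking gel on for transfer, then probe with your serum.

How do you score it? Subunit bands that the uncolonized tissue lacks are a detection. Signal only in the well is inconclusive, because it could be nonspecific. And even a lane that is empty all the way up doesn't rule out curli. For any mouse without bands, the words that go in your table are "CsgA not detected."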